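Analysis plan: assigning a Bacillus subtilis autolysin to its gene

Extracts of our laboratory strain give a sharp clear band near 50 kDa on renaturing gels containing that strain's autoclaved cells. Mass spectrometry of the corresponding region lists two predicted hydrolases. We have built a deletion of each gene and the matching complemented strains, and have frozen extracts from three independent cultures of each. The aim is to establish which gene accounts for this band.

Substrate choice needs special care when a suspected hydrolase produces no clearing on normal walls. Limited cutting probably leaves a heavily cross-linked network in place, and cells of a less cross-linked derivative may then expose the activity. Here the activity of interest already clears parental cells. That substrate is sensitive enough for the question, so we will use it without building a wall mutant.

1. We will prepare one batch of washed, autoclaved parental cells exactly as before and cast all gels from it at 0.2% weight/volume. This keeps substrate differences from being mistaken for effects of a deletion.
2. Every gel will carry equal protein loads from the parent, both deletions and both complemented strains. An ordinary protein-stained gel will verify loading.
3. Gels will renature together at 37°C in the buffer that gave the original band. We will try about 36 hours, so that prolonged digestion is less likely to hide differences in strength.
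4. We will stain with 1% methylene blue in 0.01% potassium hydroxide, rinse in water and photograph at fixed settings. A gel will be scored only if its parental lane shows the band.
5. We will assign the band to a gene if deletion removes it and complementation restores it across the independent cultures. Peptide abundance will not decide the matter, because the scarcer protein may be the active one. If each deletion only weakens the band, we will test a double mutant for comigrating activities.
6. We will purify the assigned protein and check its digestion of our strain's walls in solution. Both native and polymer-stripped walls will be included, since stripping can raise or abolish activity.

Loss and restoration of the band will be read in the usual way, as identifying its gene. The conclusion will cover this band and make no claim about the strain's total number of hydrolases.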